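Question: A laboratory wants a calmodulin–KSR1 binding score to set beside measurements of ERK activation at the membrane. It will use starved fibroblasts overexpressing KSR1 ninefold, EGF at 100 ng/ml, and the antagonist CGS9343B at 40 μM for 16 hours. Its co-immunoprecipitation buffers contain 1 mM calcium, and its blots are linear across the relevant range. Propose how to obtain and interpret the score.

Model answer: Band saturation, the commonest objection to scoring blots, is excluded by the linear response.

The plan uses the amount of a complex to describe a pathway's activity. This requires knowing whether activation makes or unmakes that complex. If activation unmakes it, a stalled pathway can hold more complex than a working one.

In this system EGF promptly detaches calmodulin from KSR1. CGS9343B leaves the resting association intact but prevents detachment, and it also prevents ERK activation at the membrane. A score equating more binding with more signaling would thus rank the inhibited cells as the most active.

The score should measure release. First determine the response to EGF alone at 0, 1, 5 and 10 minutes, and select a time when it is complete. Then test vehicle and antagonist, each with and without EGF, in at least three independent experiments. Co-immunoprecipitation is suitable because the differences endure for hours in calcium-containing lysate. Define R as calmodulin signal divided by precipitated KSR1 signal, scaled so that resting vehicle equals 1. The score is R(stimulated) − R(resting). About −1 indicates complete release, as expected with vehicle, and about 0 indicates blocked release, as expected with the antagonist.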